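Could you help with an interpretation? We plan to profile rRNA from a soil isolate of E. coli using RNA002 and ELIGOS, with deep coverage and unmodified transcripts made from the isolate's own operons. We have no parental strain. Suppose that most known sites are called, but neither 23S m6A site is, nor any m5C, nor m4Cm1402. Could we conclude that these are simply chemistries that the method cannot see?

Sequence differences from the control would be most people's first concern, but using the isolate's own operons largely takes care of that. I would question the step where several negatives get one explanation because they belong to one category. Sensitivity can vary within a category, so an expected blank and a meaningful blank may sit side by side, looking identical.

Your two m6A sites may be such a pair. By writing off m6A, you could discard the only evidence that this isolate differs from ordinary E. coli.

Ask of each position whether wild type gives a call there. With this method, A1618, the three m5C sites and m4Cm1402 are normally missed, so report those as undetermined. A2030 is normally detected, and its absence would suggest reduced methylation by RlmJ. That contrast is an observation with no known cause, and other laboratories' results are mixed. Without a parent, treat it as provisional and check it by processing a standard wild type identically.

Then inspect five nucleotides either side of A2030 and compare error rates. A rate like the transcript's supports loss, one in between suggests partial methylation, and a wild-type rate points to your threshold. If the candidate survives, sequence rlmJ and its promoter, and confirm with SELECT or oligonucleotide mass spectrometry, ideally alongside knockout and complemented controls.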